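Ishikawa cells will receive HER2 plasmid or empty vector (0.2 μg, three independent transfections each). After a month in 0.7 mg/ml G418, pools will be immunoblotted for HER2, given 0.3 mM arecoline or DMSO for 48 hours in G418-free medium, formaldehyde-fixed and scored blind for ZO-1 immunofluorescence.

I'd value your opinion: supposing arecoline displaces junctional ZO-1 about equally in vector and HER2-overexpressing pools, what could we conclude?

You could conclude that HER2 overexpression, once confirmed by your blot, neither prevents nor appreciably enhances ZO-1 displacement by 0.3 mM arecoline at 48 hours in Ishikawa cells.

Could transfection and a month of selection have altered the junctions themselves? To obscure the comparison, they would have to leave little junctional ZO-1 to lose, or make it unresponsive. Displacement relative to DMSO in the vector pools shows that neither happened. Both groups also share the selection, G418 is absent during treatment, and three independent pools average out clonal quirks.

Report the arecoline effect in each group and the difference between those effects, with a confidence interval based on the three pools per group.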